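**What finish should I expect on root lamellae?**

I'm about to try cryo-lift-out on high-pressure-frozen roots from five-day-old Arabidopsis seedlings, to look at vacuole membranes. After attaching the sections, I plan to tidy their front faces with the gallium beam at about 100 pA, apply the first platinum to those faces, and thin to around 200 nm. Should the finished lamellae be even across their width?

Plan to try capping the tops, polishing at 1 nA and then coating the faces. That combination gives root sections continuous platinum and minimal curtaining, meaning streaks parallel to the beam. With your gentle polish and uncovered tops, expect troublesome streaks to remain.

For sections around 5 µm thick on a silver-coated film, set the gas injector perpendicular to the grid and apply organometallic platinum for 20 seconds. Then face the grid squarely into the ion beam and polish with a cleaning cross-section at 30 kV, 1 nA and 4 µm z-depth. Finally, go back to the 10° milling angle and coat for 60 seconds before thinning.

Results across labs are mixed, so verify this on your machine. The cap isn't necessarily the active part either, since the current changes too. Put about six sections from one block on a grid, polish half at 1 nA before the cap and half after, finish them identically, and grade gaps and streaks blind by cryo-TEM. If capping first wins, keep it. If both groups are smooth, choose the more convenient order.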